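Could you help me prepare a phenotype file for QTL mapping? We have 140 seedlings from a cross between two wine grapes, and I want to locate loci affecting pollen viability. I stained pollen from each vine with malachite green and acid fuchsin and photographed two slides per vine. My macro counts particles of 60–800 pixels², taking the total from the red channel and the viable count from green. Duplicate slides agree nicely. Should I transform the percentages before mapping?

Check the green counts before choosing a transformation. In some grape genotypes, viable grains carry small fuchsin-stained blobs, probably expelled cytoplasm. These register only in green, so your shared minimum may admit them as extra viable grains. One counted blob per ten viable grains turns 70% into 77%, on both slides alike. If the tendency segregates, you could map it as a viability locus.

1. Look for blobs in raw images of the parents and seedlings.
2. Classify some aborted grains, viable grains and blobs by eye, and measure their areas.
3. Keep the red minimum below the smallest aborted grains.
4. Raise the green minimum to just below the viable grains of your smallest-grained vine. A value of 100 pixels² has worked in grapevine, but your optics decide.
5. Recount about 1,000 grains per vine and calculate 100 × summed green / summed red.
6. Check overlays and manual percentages vine by vine, starting with those that dropped most. Score manually wherever blobs reach grain size.

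Then examine the corrected distribution, transform it if needed, and map.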